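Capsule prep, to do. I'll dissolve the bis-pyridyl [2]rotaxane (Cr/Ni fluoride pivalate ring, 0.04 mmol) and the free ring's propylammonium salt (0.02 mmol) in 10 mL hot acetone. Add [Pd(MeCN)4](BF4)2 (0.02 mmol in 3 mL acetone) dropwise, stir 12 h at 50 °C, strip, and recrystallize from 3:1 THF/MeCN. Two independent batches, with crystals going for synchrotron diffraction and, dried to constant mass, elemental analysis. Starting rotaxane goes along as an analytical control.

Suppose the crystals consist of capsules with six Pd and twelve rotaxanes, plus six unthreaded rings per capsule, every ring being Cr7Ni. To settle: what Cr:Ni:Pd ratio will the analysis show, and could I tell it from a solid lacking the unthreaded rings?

Let's follow the metals. We put in 0.06 mmol of rings and 0.02 mmol of Pd. The rings should survive warm acetone, and stripping removes no metal. Recrystallization can leave material in the liquor and might select a cage that is minor in solution, but we are analysing the crystals themselves, so that cannot change our answer.

Could anything ride along? Our feed also has three rings per Pd, so dried crude would mimic the proposed composition. However, crystals lacking free rings would need contamination amounting to roughly 30% of the sample mass, which is unlikely for washed crystals free of palladium black. Drying then removes solvent without changing metal ratios. Finally, we need complete digestion, with chloride present to keep Pd dissolved.

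We count eighteen rings per six Pd, giving Cr:Ni:Pd of 126:18:6, or 21:3:1. Without the unthreaded rings we get 84:12:6, or 14:2:1. So yes, we can distinguish them: Cr:Pd is 50% higher, against ICP errors of a few percent. We should request metals explicitly, since CHN changes little. Cr:Ni stays at 7:1 in both solids and the rotaxane control, serving as our recovery check.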